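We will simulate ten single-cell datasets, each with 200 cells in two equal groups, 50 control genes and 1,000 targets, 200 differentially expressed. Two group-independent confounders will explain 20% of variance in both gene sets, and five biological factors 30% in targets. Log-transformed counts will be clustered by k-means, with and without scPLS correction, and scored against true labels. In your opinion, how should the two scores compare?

scPLS models control genes as reflecting confounders alone, and targets as reflecting both confounders and biology. It fits the two sets jointly, then subtracts the estimated confounding component from the targets. This helps k-means because that method divides cells along directions of large variance, whether or not they have anything to do with the groups.

The correction depends on the controls identifying the confounders, so it is fair to ask whether 50 are enough. If loadings are spread broadly, each confounder explains about 10% of a control gene's variance against 80% noise. Pooling 50 genes gives a signal-to-noise ratio of roughly six, equivalent to a correlation of about 0.9 with the true factor, before the targets contribute any information. A handful of controls, or controls barely affected by the confounders, would be a difficulty, but this design has neither. The confounders are also independent of group, so removing them should cost very little of the real difference.

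I would expect the corrected data to score higher on average, for example by adjusted Rand index. Each confounder accounts for about 10% of target variance, enough to compete with a group difference confined to a fifth of the genes. The margin depends on the size of that difference, and very large effects would put both scores near the ceiling. Comparing the scores in pairs across the ten datasets should favour scPLS, though it need not win every one.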